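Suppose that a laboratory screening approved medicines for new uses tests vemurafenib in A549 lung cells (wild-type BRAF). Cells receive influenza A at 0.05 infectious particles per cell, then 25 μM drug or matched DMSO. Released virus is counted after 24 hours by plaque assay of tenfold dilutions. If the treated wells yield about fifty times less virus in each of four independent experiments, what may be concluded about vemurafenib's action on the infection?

I'll follow the virus from inoculum to plaque. Only about 5% of cells are infected initially, and the drug arrives afterwards, so initial attachment should be equal. The 24-hour harvest then reflects roughly two or three rounds of replication.

Could the drug simply remove the cells that make virus? At 25 μM it may well slow A549 growth, but these cells double about once a day, so complete arrest would cost roughly twofold at most, and influenza does not need dividing cells. Killing would have to be extensive to explain a 98% fall, even allowing for losses compounding between rounds. I would not expect that within a day in this fairly resistant line, and it would be obvious in the monolayer. A parallel viability measurement in the same infection medium would document this, since low protein raises the free drug concentration.

Next, progeny could remain inside cells, stay attached to them or emerge noninfectious. The assay misses all three, but each would be a real effect on the infection. Finally, drug travels with the supernatant into the plaque assay. At a typical countable dilution of a thousandfold or more, it is at most 25 nM, too little to plausibly suppress plaques.

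I would conclude that 25 μM vemurafenib reduces infectious influenza A yield in A549 cells about fiftyfold, most likely through genuine inhibition of replication or spread. This does not identify the step or the target. In particular, it does not implicate BRAF pathway inhibition, because vemurafenib can activate MEK and ERK in these KRAS-mutant cells and affects other kinases at this concentration.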